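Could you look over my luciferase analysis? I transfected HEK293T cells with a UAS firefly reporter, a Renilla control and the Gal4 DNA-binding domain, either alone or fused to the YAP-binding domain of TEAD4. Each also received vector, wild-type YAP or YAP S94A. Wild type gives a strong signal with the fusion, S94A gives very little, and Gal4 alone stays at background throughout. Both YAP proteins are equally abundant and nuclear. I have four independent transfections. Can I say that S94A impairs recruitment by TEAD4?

A binding mutant reports on every partner that uses the altered surface and feeds into the readout. That complicates endogenous responses such as IL6 induction or sphere formation, because S94A weakens association with SRF as well as TEAD. Assigning those responses to TEAD takes TEAD depletion. Your signal, however, appears only when the TEAD4 fragment is tethered to the reporter. The design already identifies the recruiting partner, so your reading holds.

Go ahead with the standard analysis. Divide firefly by Renilla in each well and average the technical replicates. Within each transfection, use the Gal4-TEAD4 wells to calculate retained activity as (S94A − vector) / (wild type − vector). Plot all four values with their mean and confidence interval. Show the Gal4-only wells and the expression data alongside, and make sure that Renilla does not vary systematically between constructs.

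You can then write that S94A impairs recruitment of YAP by TEAD4 in this reporter assay. That statement needs no knockdown experiment.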